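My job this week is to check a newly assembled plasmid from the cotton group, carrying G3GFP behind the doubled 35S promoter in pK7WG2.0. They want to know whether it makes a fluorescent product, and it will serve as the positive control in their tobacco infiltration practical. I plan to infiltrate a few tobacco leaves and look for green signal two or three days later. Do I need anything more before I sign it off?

Seeing G3GFP on a cotton group's plasmid makes me pause. With this vector and promoter it looks good in tobacco and in YZ1 callus, then goes pale in somatic embryos at four months, whereas sfGFP and Clover keep their brightness. If anyone needed to follow it through cotton regeneration, a glowing leaf would not settle the matter, and I would suggest one of those two.

But what am I actually being asked? They need to know that the plasmid makes a fluorescent product, and they will use it in tobacco leaves. No cotton embryo enters into either the question or the use. A transient assay answers this directly, and months of raising stable lines would add nothing to the answer.

So I will infiltrate patches on several leaves, with empty-vector patches alongside, and image both at the same settings after two or three days. I will avoid the syringe marks, where damaged cells can autofluoresce. If the construct patches are clearly greener than the controls, I will sign off the plasmid as it is.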